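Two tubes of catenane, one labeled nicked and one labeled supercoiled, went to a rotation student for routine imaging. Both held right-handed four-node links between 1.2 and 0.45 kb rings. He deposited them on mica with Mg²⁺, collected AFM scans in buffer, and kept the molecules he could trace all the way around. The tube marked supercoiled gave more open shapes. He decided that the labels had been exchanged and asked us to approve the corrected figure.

Relabeling would probably turn two correct labels into two wrong ones. For this kind of catenane on Mg²⁺ mica, the supercoiled sample tends to be the more open one.

Two effects appear to combine. Although ΔLk = ΔTw + Wr stays fixed in a closed ring, binding to the surface can trade writhe for twist and erase most plectonemic crossings. Right-handed linking also pushes the larger ring toward positive writhe. A nicked ring can follow that push and form a loop collared by the smaller ring, while a negatively supercoiled ring resists it.

He should measure the first effect by counting self-crossings on nicked and supercoiled unlinked plasmids in his buffer. If few survive, he should expect more clustering from the nicked tube. Ni²⁺ would retain more writhe, but Mg²⁺ is better for separating crossings.

Next he should restore the discarded molecules, because his filter preferentially removed those with merged crossings. Every molecule should be classed as open, clustered, taut, bow-tie or unclassified from its number of crossing regions and the branches leaving each.

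Only then should he check topology, using well-separated crossings imaged at 0.5–1 nm per pixel and contours within about 7% of the expected length. At each crossing, he should profile the height along both duplexes and call the one with the larger full width at half maximum the upper one. Calls are doubtful when 1 − (smaller width / larger width) falls below about 0.26, a cutoff he should recalibrate against manual labels. If each call is right about four times in five, all four are right less than half the time, so he should test whether reversing the least reliable call alters the topology.

The mechanism remains a plausible model, and the pattern should not be assumed for left-handed links, much larger rings or stickier surfaces. An agarose gel will settle what each tube contains.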